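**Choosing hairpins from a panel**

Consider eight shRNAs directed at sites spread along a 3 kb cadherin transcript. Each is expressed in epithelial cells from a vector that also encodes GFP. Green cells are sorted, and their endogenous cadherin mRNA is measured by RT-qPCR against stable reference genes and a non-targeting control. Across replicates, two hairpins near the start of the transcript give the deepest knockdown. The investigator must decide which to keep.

Dismissing this ranking as a position artefact would discard a sound result. That concern arises when kilobases of target are cloned behind GFP and fluorescence is the readout. Knockdown can then be understated, especially at distant sites, and each hairpin should be retested on a separate fragment of about 400–650 bp.

Here, GFP merely identifies the cells to collect. The measurement comes from the endogenous message, which has no reporter junction and is the very molecule to be silenced. The investigator should rank by RT-qPCR and keep the two strongest hairpins.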